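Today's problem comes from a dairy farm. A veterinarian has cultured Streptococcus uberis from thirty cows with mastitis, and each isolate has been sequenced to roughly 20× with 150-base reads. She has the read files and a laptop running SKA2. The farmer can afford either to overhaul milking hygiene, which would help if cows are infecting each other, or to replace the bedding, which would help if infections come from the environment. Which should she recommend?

Her advice will turn on whether the isolates are nearly identical, and with these reads the default settings will exaggerate their likeness. SKA2 removes sequencing errors by throwing away k-mers seen fewer than five times. That sounds safe at twentyfold depth, but follow the arithmetic.

With reads of length L, k-mer coverage is at most depth × (L−k+1)/L. At k=31, twenty becomes sixteen. The strict quality filter then rejects every k-mer containing a base below Q20. Suppose that leaves a Poisson mean of seven. A site must pass in both isolates, so a threshold of five keeps about two thirds of sites, while three keeps well over nine tenths. Require a site in most of the herd, and more than half the SNPs can vanish. Separate infections may then resemble a chain of transmission.

So she lets the data choose the threshold. First, she runs `ska cov` at her chosen k, including her shallowest samples. It fits the count histogram as w·Poisson(1) + (1−w)·Poisson(c), where w is the error fraction and c is the true k-mer coverage.

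Second, she looks at the fit. The suggested cutoff is the first count where real k-mers outweigh errors. With shallow reads, the histogram's trough is a more sensitive alternative.

Third, and this is what recovers the SNPs, she reruns `ska build` from the reads with that `--min-count`, probably 3.

Fourth, she compares each total from `ska nk` with genome size. A deficit points to dropout, and a surplus to errors or contamination.

Fifth, she recomputes distances, reads the missing sites for each pair, and tries neighbouring thresholds. If her recommendation keeps changing, she needs deeper sequencing or a check against assemblies or mapping.

She reports depth and threshold, allowing for about one SNP in ten missed and an occasional false one. Only clusters that survive these checks should count towards the case for changing the milking routine.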